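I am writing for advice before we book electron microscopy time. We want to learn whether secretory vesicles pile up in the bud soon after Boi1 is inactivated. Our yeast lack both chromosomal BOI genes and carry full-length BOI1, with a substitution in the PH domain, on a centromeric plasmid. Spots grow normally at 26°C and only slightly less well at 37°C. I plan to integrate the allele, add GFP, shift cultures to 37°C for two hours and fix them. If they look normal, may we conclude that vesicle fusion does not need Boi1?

You could not draw that conclusion, because nothing yet shows that your shift inactivates Boi1. Growth at 37°C also does not mean that the allele is useless. Full-length boi1 mutants can be unable to grow at 35°C while managing well two degrees higher. One possible explanation is that the hotter cells have more PI(4,5)P2, which compensates for poor membrane binding. You could end up imaging cells in which the protein still works.

Here is the order I would follow.

1. Keep the allele on the plasmid. Conditional BOI1 alleles have come from centromeric plasmids and not from integration, perhaps because plasmids give slightly more expression.
2. Spot a dilution series next to the same host carrying wild-type BOI1. Use 26°C, 33°C, 35°C and 37°C, check each shelf with a thermometer, and read the plates on the second day.
3. Take as restrictive the temperature where the mutant fails and the control grows. I would expect 35°C, but this pattern is known from a single strain background, so let your plates decide. If the mutant grows everywhere, find another allele by screening at 35°C instead of assuming that more heat will help.
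4. Check that adding wild-type BOI1 rescues the failure.
5. Repeat the entire profile after adding GFP. Construct changes matter, and a substitution that permits growth at 37°C in the full protein can prevent it in the isolated PH domain.
6. Shift liquid cultures in a water bath at the verified temperature, measuring inside a flask of medium. Avoid overshooting, and follow growth to see when the defect begins.
7. Fix samples around that time, along with shifted wild-type cells and mutant cells left at 26°C.

Book the microscope once the liquid cultures show a clear defect. Vesicle counts from those cells can then tell you something about the loss of Boi1 function.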